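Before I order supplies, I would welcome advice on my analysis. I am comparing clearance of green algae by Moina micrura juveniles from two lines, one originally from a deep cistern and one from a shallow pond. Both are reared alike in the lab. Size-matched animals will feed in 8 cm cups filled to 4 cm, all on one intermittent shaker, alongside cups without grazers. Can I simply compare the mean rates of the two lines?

Yes, you can. Water shape distorts such comparisons when it differs between the assays, because Moina swim and graze more slowly in a deeper, narrower column of the same volume. Your lines came from different depths, but they will be measured with the same cups, fill and shaker, so there is nothing to correct.

Randomise cup positions, calculate clearance against the grazer-free cups, and treat each grazed cup as one replicate. Report the difference between lines, with its confidence interval, as the result for that setup.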